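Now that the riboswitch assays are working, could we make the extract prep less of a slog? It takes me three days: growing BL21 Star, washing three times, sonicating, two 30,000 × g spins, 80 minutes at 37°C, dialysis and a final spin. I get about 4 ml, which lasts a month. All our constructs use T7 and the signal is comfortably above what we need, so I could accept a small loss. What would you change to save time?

The biggest saving is to make more at once. Extract generally keeps for a year at −80°C, so a 24 ml batch in flash-frozen, single-use aliquots would turn a monthly job into a twice-yearly one. Sonicate it in portions of your usual volume so that the settings still apply. You can also freeze washed pellets and lyse them when convenient.

I'd shorten the protocol too. Wash once or twice, sonicate, spin once at 12,000 × g for 10 to 15 minutes at 4°C, and freeze the supernatant, leaving the loose material above the pellet behind. BL21 Star extracts usually work well with T7 without the hard spins, 37°C incubation or dialysis, which matter more for native E. coli promoters. With an overnight starter, that is one long day or two easy ones.

If you sonicate hard, though, the incubation may be restoring activity lost during lysis. About 540 J/ml suits 1 ml portions with a 3 mm probe, and twice that is excessive, but the optimum depends on your setup. If signal falls too far with the short protocol, try less energy, or keep an hour at 37°C and a second spin.

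The step I'd check before dropping is dialysis, because it removes small molecules that your riboswitches may sense. If the ligand is a cellular metabolite, such as TPP, SAM or an amino acid, carryover could shift the baseline and shrink the response even with plenty of signal. For a foreign ligand such as theophylline, that is unlikely to matter.

On your next prep, split the lysate after the first spin. Freeze one part immediately, dialyse a second, and give the third your full treatment. Titrate magnesium in 2 mM steps for each, since the optimum can move and it also affects riboswitch folding. Then run a ligand dose response alongside your current batch, with a constitutive reporter as a control, and compare background, fold change and half-maximal concentration.

Scale up the simplest version that preserves the switching. If dialysis proves necessary, two or three hours in a 10 kDa cassette with one buffer change is usually enough, or a desalting column will do a small batch in minutes. Keep a few old aliquots as a reference so that your new results stay comparable.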